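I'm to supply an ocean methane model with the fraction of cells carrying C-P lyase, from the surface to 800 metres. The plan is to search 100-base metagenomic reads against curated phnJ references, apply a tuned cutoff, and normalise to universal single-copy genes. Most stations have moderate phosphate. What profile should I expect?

Uneven sequencing effort is the obvious worry, but the normalisation handles that. What bothers me is that one sign stands for a whole capability. In unfamiliar material, other things can show the sign and get counted. Pink root nodules usually mean bacterial infection, yet hormone-treated chickpeas can grow pink swellings that are uninfected.

My pink is a match of about 33 amino acids, which proteins with other jobs probably supply too. So I expect too many carriers, and perhaps a false rise with depth that would misplace the model's methane source.

Even with curation and tuning, phnJ can read roughly ten times higher than its obligate partner phnI, and climb where phnI falls. I'll count phnI, phnJ and phnM separately, correcting for length and copy number. The modellers get a single profile only if ratios are near one, lineages match and all three trends agree. Otherwise they get every estimate, with the lower, taxonomically plausible ones provisionally preferred.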